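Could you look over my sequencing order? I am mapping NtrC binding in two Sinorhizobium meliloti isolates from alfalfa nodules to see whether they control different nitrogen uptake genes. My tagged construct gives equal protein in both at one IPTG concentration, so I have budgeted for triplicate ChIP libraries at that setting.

Add a roughly fourfold higher IPTG dose for both isolates. Despite equal protein, phosphorylation can differ about fivefold, concealing targets in either the more or the less phosphorylated isolate. Measure the phosphorylated share by Phos-tag at each dose and read your lists against it. A target is shared if both isolates pass the same cutoff at either dose. Compare individual enrichments, with promoter and non-promoter peaks apart, because peak totals do not report activity. Experience varies between labs, so test NtrC's response by repeating ChIP in the more phosphorylated isolate without its kinase.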